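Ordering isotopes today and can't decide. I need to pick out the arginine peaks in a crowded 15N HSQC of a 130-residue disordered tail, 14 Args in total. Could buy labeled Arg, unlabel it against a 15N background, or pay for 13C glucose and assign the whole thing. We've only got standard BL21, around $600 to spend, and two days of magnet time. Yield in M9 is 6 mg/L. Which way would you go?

I'd buy the labeled arginine, since seeing 14 peaks on an empty background is much easier than spotting what has vanished from a crowded spectrum. Standard BL21 is adequate, as arginine scrambles relatively little when supplied generously in a short expression.

1. Order 100 mg of uniformly 15N-labeled arginine, checking that the quote leaves room for 1 g of 15N ammonium chloride. Avoid the guanidino-only version, which gives no backbone peaks.
2. Grow 500 mL in M9 with ordinary ammonium chloride. Around OD 0.7, add the arginine at 200 mg/L and the other amino acids unlabeled at about 100 mg/L each. Induce 30 minutes later and harvest after three hours. If you can afford less label, 100 to 120 mg/L of free arginine may do (multiply by 1.2 for the hydrochloride), but shrink the culture before going lower, as incorporation can fall steeply below about 80 mg/L. That threshold varies, so check a reduced dose in a small culture by mass spectrometry.
3. Grow a uniform 15N reference alongside, unless you already have one. At your yield, each 500 mL gives about 3 mg, or roughly 0.4 mM in 500 µL.
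4. Record both HSQCs in identical buffer at pH 6 to 6.5 and about 10 °C to slow amide exchange, with at least 256 complex nitrogen points. A few hours each is plenty. Side-chain Nε peaks near 85 ppm can fold into the backbone region, so identify them with one wide spectrum.

You may count fewer than 14 peaks, particularly if there are repeats, and you won't know which arginine is which. If you need residue numbers, buy 2 g of 13C glucose and 1 g of 15N ammonium chloride for a 1 L prep instead. HNCO, HN(CA)CO, HNCACB and CBCA(CO)NH can fit into two days with nonuniform sampling, though repetitive stretches may stay ambiguous.

Unlabeling is the fallback if the arginine is too expensive or back-ordered. Add 0.5 to 1 g/L of ordinary arginine to 15N M9 before induction, and expect overlapped peaks to dim rather than disappear.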